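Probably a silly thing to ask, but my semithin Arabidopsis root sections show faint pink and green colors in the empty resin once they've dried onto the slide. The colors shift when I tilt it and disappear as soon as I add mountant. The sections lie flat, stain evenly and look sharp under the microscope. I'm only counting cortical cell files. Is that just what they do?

Yes, that's just what they do. You're seeing thin film interference, the same effect that colors a soap bubble. Light reflected from the top of the resin interferes with light reflected from the bottom, strengthening some wavelengths and weakening others. Tilting the slide changes the path difference, so the colors shift. Mountant has a refractive index close to that of the resin, so it largely removes the reflections and the colors go with them.

Pink and green are typical of semithin sections, and a little variation just reflects small differences in thickness, which won't affect a count of cell files. Since yours lie flat, stain evenly and look sharp, there's nothing to change, and you can go ahead and count.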